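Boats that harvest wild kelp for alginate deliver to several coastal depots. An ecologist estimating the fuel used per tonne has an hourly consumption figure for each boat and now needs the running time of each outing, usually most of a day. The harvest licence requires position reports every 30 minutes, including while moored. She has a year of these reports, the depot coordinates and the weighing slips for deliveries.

The usual approach ends an outing when a position falls inside a depot polygon, but that assumes every stay produces a position. Transmitters can go quiet at the berth despite the licence, joining separate outings and charging fuel to moored hours. Marking those outings as doubtful does not recover their times.

A silence spanning a delivery has three parts: the run in, the stay and the run out. With distances d1 and d2 from the depot at its two ends, and cruising speed v,

gap = d1/v + stay + d2/v.

The possible stay is therefore gap − (d1 + d2)/v. Accept a delivery when this is long enough to unload and the boat disappeared approaching and reappeared leaving. Kelp beds near a depot can mimic this pattern, so set distance, speed and gap limits separately for each depot using known outings, and corroborate with the weighing slips.

Only the travel terms belong to the outings. Add d1/v to the earlier one and d2/v to the later one. Over long approaches, substitute the depot's mean inbound and outbound times from unbroken tracks.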